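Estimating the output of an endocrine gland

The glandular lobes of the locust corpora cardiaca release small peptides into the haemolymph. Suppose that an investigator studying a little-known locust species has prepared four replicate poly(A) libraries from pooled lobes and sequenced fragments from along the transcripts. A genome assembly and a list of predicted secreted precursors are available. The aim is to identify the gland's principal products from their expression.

The quantity to compare is coverage of each precursor's coding sequence (CDS). Whole-transcript TPM also includes the 3′ untranslated region (UTR), which in some genes is both longer and much more deeply covered. A trace product may then appear to be a principal one.

After spliced alignment to the genome, verify the CDS boundaries. Share ambiguous reads fractionally, merge paralogues that cannot be distinguished, and count overlapping mates once. Then apply two formulas in each library and rank by the replicate mean.

Depth = aligned bases within the CDS ÷ CDS length

CDS-based TPM = 10⁶ × depth ÷ total of all coding genes' depths

Always plot coverage for high-ranking genes and those that change places markedly, confirming that the mature peptide region is represented. Excess 3′ coverage across many transcripts suggests degraded RNA combined with poly(A) selection. An isolated excess points to the gene itself, its annotation or its mapping. With even coverage, the two rankings should be similar.

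The procedure is unsuitable for 3′-tag libraries. It rests on limited evidence and ignores events after transcription, such as translation and peptide breakdown, so mass spectrometry of released material remains the best check.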